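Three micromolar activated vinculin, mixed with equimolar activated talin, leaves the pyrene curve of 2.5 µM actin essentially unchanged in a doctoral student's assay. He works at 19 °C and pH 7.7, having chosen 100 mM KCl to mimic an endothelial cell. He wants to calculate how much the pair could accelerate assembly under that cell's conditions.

Define stimulation as S = maximum slope with complex / maximum slope without it. Both slopes depend on salt, temperature and pH. Salt screens binding and pushes S toward one, whereas warmth and lower pH favor assembly, plausibly providing more nuclei to stabilize. Hence S ≈ 1 in his cool, alkaline buffer does not imply S ≈ 1 in cell-like conditions. He must measure both slopes at 100 mM KCl, 37 °C and pH 7.0 together. Since inactive protein also gives S ≈ 1, he should verify activity at 25 mM KCl, 20 °C and pH 7.8.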